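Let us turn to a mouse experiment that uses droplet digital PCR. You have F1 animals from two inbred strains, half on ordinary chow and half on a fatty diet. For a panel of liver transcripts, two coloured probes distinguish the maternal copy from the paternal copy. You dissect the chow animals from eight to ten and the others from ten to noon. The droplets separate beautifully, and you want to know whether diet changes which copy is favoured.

Most of you would run a t-test on the ratios, trusting each allele to control for the other. But the liver keeps time, and the two alleles may follow its clock differently. Their ratio can move within a single session, however precisely you count droplets. Here diet and dissection time are confounded, and regression cannot reliably untangle them.

Repeat the experiment with one mouse from each diet in every successive pair, and write down the order. Fit log2(maternal/paternal) to diet, dissector and a curve in order for each dissector, cubic if numbers allow. Report the order effect beside the diet effect.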